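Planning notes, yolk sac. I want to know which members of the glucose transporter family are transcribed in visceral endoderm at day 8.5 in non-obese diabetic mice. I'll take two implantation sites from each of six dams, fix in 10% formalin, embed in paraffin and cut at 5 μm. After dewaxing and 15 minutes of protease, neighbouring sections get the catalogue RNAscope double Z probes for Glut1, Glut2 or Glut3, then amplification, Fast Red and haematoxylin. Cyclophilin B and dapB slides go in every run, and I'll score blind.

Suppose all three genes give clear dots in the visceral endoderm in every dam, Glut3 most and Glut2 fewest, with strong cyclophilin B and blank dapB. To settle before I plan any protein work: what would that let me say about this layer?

Let's imagine our conclusion proves wrong despite perfect controls. Cyclophilin B shows that RNA survived and was accessible, while blank dapB argues against sticky tissue or endogenous alkaline phosphatase. Neither shows which transcript a Glut probe bound, so could one abundant family member be lighting up all three slides?

For that, both halves of a Z pair must bind side by side on the wrong transcript, and roughly three pairs must do so to give a visible dot. These paralogues differ at roughly a third or more of their nucleotides, and catalogue probes are designed to discriminate between them. Enough mispairing to produce clear dots in every dam is very unlikely.

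We could also overread the ranking, because probes differ somewhat in detection efficiency. That could swap two close counts, but would hardly reverse a large gap or change which genes are positive.

So we can say that Glut1, Glut2 and Glut3 are all transcribed in day 8.5 visceral endoderm of these mice, with Glut3 apparently the most abundant message and Glut2 the least. Neighbouring sections establish this for the layer, leaving co-expression in single cells open. We can go ahead with protein work on all three to learn their amounts and membrane locations.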